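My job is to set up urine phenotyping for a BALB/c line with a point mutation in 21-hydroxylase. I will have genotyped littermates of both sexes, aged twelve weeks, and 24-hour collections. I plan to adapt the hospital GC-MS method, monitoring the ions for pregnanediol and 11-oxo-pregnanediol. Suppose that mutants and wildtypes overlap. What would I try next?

My target list rests on how a different species disposes of a precursor. Whatever builds up behind a blocked enzyme passes through the animal's other enzymes before excretion, and each added group shifts its mass. A detector set for the expected product can then miss a large excess.

Here progesterone should accumulate, and mice hydroxylate steroids more heavily than the hospital method assumes. Overlap could make me call the mutation harmless when I had simply watched the wrong ions.

In humanized C57BL/6 mutants at 20 weeks, the marker for both sexes is tetrahydroprogesterone with three more hydroxyls, tentatively at 6, 11 and 16. Tetrahydrocorticosterone is a poor fallback, since even wildtype males of that line have none detectable. My strain, age and mutation differ, so these are leads to check.

I would run full scans, compare genotypes within each sex, and keep peaks without a human library match. The candidate's methyloxime-trimethylsilyl derivative has a calculated mass of 683, with fragments expected at m/z 652 and 562. Tetrahydrocortisol shares its formula, so I would examine the whole spectrum and retention index before choosing new ions.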